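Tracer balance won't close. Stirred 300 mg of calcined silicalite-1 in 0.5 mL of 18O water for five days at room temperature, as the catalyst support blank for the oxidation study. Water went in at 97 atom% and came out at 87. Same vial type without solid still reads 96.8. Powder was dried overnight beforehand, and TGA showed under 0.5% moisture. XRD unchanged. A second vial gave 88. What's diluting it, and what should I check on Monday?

The likeliest diluent is the silicalite's own oxygen. Although it is hydrophobic, a little water enters the pores, and Si-O-Si bonds can open and reform at room temperature even when silanols are scarce. The framework can therefore exchange oxygen without any change in XRD.

Your water contains about 28 mmol of oxygen and the solid about 10 mmol. Falling from 97 to 87 or 88 atom% requires roughly 3 mmol of ordinary oxygen, equivalent to about 30% of the framework. Complete equilibration would give about 71 atom%. Your partial exchange is reasonable for silicalite after five days of stirring, though the extent varies with the preparation. Residual moisture explains at most 0.3 points, and silanol oxygen alone is unlikely to be enough. The alternative is ordinary water introduced during recovery or analysis, but it would take about 55 mg if added to the whole sample, and much less in a small aliquot.

On Monday, I would do the following.

- Measure 18O in the recovered solid, dried under vacuum at room temperature without rinsing. Exchange predicts about 25 to 28 atom%. Use SIMS or fluorination with isotope analysis, warning the analyst that it is highly enriched. For a quick check, look for framework IR or Raman bands shifted to lower wavenumber against untreated powder.
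- Put fresh labelled water through the same filters, syringes and analysis, and also recover some after only minutes on the solid. An immediate large drop points to handling, which calls for dry equipment and centrifuging in sealed tubes.
- Start separate sealed vials for a few hours, one day and five days, plus one with half the solid, all stirred alike. Exchange should grow with time, perhaps levelling off, and scale roughly with solid mass.

If the solid holds the missing label, add it to the balance as an oxygen reservoir. Run the blank at the real reaction time, temperature and stirring rate, and measure the water's enrichment throughout, since the support can also return label later. A higher ratio of water to solid, or pre-equilibrating the support with labelled water, will reduce the drift.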